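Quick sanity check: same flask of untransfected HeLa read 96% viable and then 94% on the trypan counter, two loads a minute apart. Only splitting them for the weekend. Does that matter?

No, 96% and 94% are the same result within normal counting variation. With a few hundred cells per load, a handful of extra blue cells accounts for the gap, and both readings indicate a healthy flask. Split as usual, around 1:8 to 1:10 from a nearly confluent flask for Monday.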